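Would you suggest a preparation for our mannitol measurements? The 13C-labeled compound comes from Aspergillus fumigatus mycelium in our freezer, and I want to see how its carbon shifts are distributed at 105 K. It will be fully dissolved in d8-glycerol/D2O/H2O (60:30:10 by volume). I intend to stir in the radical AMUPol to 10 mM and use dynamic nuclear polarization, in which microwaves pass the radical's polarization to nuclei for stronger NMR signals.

Stirring is all this sample needs. The preparation that calls for more is the mycelium itself: previously frozen, dialyzed Aspergillus fumigatus gains no signal when merely mixed with radical solution, but gains about thirtyfold when ground in it.

Your mannitol will be fully dissolved, so it already shares one liquid with the AMUPol and glycerol. There are no walls or clumps for a pestle to act on. Stir in fresh radical, pipette the solution into a sapphire rotor, cool it to 105 K and collect your carbon spectra as planned.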